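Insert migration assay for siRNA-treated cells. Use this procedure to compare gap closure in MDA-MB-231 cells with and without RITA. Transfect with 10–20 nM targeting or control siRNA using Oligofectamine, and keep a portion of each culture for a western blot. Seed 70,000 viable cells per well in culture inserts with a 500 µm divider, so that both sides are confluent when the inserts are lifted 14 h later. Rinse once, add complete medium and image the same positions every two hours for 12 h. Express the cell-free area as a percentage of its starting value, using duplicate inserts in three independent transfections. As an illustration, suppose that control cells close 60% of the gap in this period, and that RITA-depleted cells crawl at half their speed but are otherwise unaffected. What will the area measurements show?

I first convert closure into distance. Closing 60% of 500 µm means that each edge advances 150 µm in 12 h, or 12.5 µm per hour. At half that speed, each advances 75 µm. Neither gap closes, so there is no ceiling to hide the difference.

Could cell number distort this? Complete medium permits division, but MDA-MB-231 cells take roughly a day or more to double, and these loosely attached cells enter a gap mainly by crawling. Both sides start confluent, and the depleted cells are assumed to divide and survive normally. Division might add a little closure to both groups, but could not plausibly erase a twofold speed difference.

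I also wonder about the handling. Oligofectamine can stress cells, and lifting the insert or rinsing can disturb the edges. These steps are shared with the controls, however, and the stated control closure already includes their effects. Normalising to starting area handles small differences in gap width.

I expect the cell-free area to fall roughly steadily from 100% to about 40% in controls and about 70% after RITA depletion, passing through roughly 70% and 85% at 6 h. The depleted cells will show about half the closure, correctly reflecting their slower migration.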